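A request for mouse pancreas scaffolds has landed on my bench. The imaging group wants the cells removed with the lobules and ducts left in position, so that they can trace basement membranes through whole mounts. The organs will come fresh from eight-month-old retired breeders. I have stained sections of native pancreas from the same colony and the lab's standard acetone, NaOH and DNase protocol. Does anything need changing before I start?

Since shape matters here, I should consider whether the matrix will stand once it is empty. Embryonic and newborn pancreas can cave in even after a short spell in dilute NaOH, probably because the immature matrix depends on its cells for support. For that material I would first crosslink the intact organ in 5 mM EDC for 5 minutes.

These donors are eight months old, though. The need for reinforcement is already fading two weeks after birth, and their matrix is long since mature. Adding EDC would alter it chemically and might attach cell-surface proteins, with little to gain. I'll run the standard protocol, using agitation throughout and a thorough ultrapure water rinse after each reagent treatment.

1. I'll dissect each pancreas without tearing the lobes, trim off the fat, and set aside a piece as a native reference.
2. I'll extract lipids in acetone for our usual time, replacing the solvent halfway through.
3. I'll move the tissue into NaOH at our usual strength and remove it as soon as it is transparent all the way through. Timings for tiny newborn glands would be no guide for organs this thick.
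4. I'll digest the remaining DNA with DNase I at 37°C.
5. I'll wash for three days in PBS containing penicillin and streptomycin. Any scaffold wanted for culture will then get 4 hours in medium.

My checks will be the ordinary ones. Sections and whole mounts should show open acinar and ductal spaces, with laminin and collagen IV running continuously as they do in the reference. Nuclei, cytoplasm and E-cadherin should be absent, including at the center of the thickest lobe. I'll also tell the imaging group that alkali strips out much of the sulfated glycosaminoglycan, in case they intend to stain for it. I can book the dissection with the protocol as written.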